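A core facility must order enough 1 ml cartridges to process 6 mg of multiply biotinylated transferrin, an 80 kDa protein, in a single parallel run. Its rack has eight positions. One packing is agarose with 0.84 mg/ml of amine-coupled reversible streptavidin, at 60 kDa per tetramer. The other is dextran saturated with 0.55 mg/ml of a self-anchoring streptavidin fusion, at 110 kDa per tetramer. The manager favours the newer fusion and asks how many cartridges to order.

Plan on seven agarose cartridges, basing the order on ligand density multiplied by targets bound per ligand. The fusion presents its pockets better, but its beads fill up with far fewer molecules.

A protein assay reports mass, whereas binding depends on molecule counts. Dividing each loading by its full tetramer mass gives densities of 14 nmol/ml for agarose and 5 nmol/ml for dextran.

A bulky target probably obstructs the neighbouring pocket, leaving two usable sites per tetramer. Only a fraction of those work, provisionally 0.5 after amine coupling and 0.75 after oriented anchoring. Converting bound molecules back to mass gives:

Capacity in mg/ml = density × 2 × efficiency × 80 ÷ 1,000.

The estimates are 1.12 mg/ml for agarose and 0.60 mg/ml for dextran. At 80% loading, the number of 1 ml cartridges is 6 ÷ (0.8 × capacity), rounded up. That means seven with agarose or thirteen with dextran, and only the former fits the rack.

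The efficiencies rest on narrow evidence. Before ordering, overload one cartridge for 30 minutes, subtract the flow-through and washes from the input, and measure the eluate to confirm recovery.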